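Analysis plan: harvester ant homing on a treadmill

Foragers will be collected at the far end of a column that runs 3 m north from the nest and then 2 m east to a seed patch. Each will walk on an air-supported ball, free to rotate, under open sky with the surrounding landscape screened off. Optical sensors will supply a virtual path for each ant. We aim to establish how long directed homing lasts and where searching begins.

We will classify turns by the headings that follow them. After a bent outward journey, an ant can switch to the next leg without pheromone or familiar views, so ending homing at her first sharp turn could discard a whole directed segment.

1. We will record for five minutes and divide paths at turns over 60° held for at least 20 cm, measuring each heading from its segment's start.
2. Each successive segment will receive a Rayleigh test across ants, Z = nr², with n ants and mean resultant length r.
3. For directed segments, we will compare the mean heading's 95% confidence interval with the inbound legs (west, then south) and the directions to the virtual bend, nest and starting point.
4. A paired circular test will compare second headings with nest bearings recalculated from each turning point.

Westward and then southward travel will support retracing even if the westward run covers only 40–80% of its 2 m leg. Search will be provisionally assigned where headings become uniform. Evidence for leg switching comes from one species, so we will check ball recordings against releases on unfamiliar ground.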